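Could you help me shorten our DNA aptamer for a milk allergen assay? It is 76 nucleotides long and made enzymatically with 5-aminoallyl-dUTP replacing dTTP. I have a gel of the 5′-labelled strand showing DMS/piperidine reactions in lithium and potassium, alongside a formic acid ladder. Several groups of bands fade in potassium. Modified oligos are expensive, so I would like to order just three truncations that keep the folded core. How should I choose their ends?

Settle the band numbering before ordering, because your aminoallyl-dU residues (X) give bands in both reactions. If you treat them as silent thymines, every X you pass moves later assignments toward the 3′ end, and you could trim away part of the real core.

1. Write out the expected ladder as A+G+X and the DMS pattern as G+X. Anchor these on a distinctive cluster, and use your sequence to tell G from X.
2. Subtract background, normalise to lane totals, and calculate 1 − (potassium intensity / lithium intensity) for guanines only. Do not dismiss a protected tract because a neighbouring X stays dark.
3. Order one construct spanning all the protected tracts with a few flanking residues, one with a longer 5′ flank, and one with a longer 3′ flank. Keep their X residues and test binding, which may need more than the core.

The evidence for X cleavage is limited and qualitative. If a boundary is uncertain, first probe a thymine version, whose pattern should lack the X bands.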